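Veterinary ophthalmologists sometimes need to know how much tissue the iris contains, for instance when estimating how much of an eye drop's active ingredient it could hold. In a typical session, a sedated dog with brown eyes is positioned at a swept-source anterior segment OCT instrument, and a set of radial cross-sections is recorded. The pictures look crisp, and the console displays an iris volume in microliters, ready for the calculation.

Correct the outlines before using this number. Pigment dims the iris root, and the pupil border blends into the lens, so software can drop both from a crisp picture. On each section, extend the tracing to the ciliary body junction first, because peripheral tissue counts most, and then to the pupil border. Have the tracings checked and recompute the volume. In people the shortfall can approach a tenth, but that figure cannot be assumed for dogs. For a large series, retrace a subset and use the mean paired difference as your own estimated offset.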